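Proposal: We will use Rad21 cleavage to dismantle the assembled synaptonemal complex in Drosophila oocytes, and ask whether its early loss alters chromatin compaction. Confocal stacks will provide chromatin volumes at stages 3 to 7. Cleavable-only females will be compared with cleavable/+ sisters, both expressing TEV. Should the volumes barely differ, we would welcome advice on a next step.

Review: Your reference animals receive a share of the intervention, and any response common to both groups will be invisible. In worm embryos, the supposedly passive tracer dextran collects at the spindle, masking the enrichment of proteins measured against it.

Here, cutting incorporated Rad21 can advance disassembly about half as far even with a wild-type allele present. Compaction might shift in both groups, and you could wrongly declare it independent of the complex.

Your next step should be protease-free siblings of each Rad21 genotype, in which nothing is destroyed. Make those the negative controls, and analyse induced heterozygotes as partial loss. Since experience elsewhere is mixed, check their C(3)G timing alongside volume, in about 30 ovarioles per genotype.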